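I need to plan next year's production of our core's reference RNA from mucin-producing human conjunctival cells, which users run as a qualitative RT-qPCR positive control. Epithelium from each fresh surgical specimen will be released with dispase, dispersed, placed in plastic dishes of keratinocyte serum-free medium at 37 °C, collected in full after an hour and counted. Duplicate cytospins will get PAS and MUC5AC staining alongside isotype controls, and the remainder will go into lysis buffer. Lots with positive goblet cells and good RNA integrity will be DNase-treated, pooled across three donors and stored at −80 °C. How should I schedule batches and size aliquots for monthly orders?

My schedule depends mostly on yield. If a specimen gives around 100,000 cells at 5 to 10 pg of RNA each, I start with 0.5 to 1 µg and might keep half after staining, extraction and DNase treatment. That makes a three-donor pool roughly 1 µg, though specimen size could move this severalfold.

Could I lose the goblet cells before lysis? Keratinocyte medium maintains them poorly, but that selection takes days, and mine will be in it for an hour. Some cells will attach faster than others, which doesn't matter when I collect everything. Handling may discharge mucin and weaken the staining, but secretion doesn't remove MUC5AC message. Stress transcripts may rise and donors will differ, yet neither should change a qualitative positive. Even at only 2% goblet cells, 10 ng of RNA represents twenty to forty of them, which should be ample for so abundant a transcript.

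The cytospins are a more plausible drain. Duplicates for PAS, MUC5AC and isotype could mean six spots, and at 20,000 cells each they would consume a small specimen entirely. A spot of 3,000 should still show dozens of goblet cells, enough to pass a lot. Storage worries me little, since clean RNA should last well over a year at −80 °C without repeated thawing.

I'll keep the preparation as planned, loading about 3,000 cells per spot. I'll process specimens as they arrive, pool whenever three donors pass, and freeze single-use aliquots of 50 ng in 5 µL, each enough for one reverse transcription and about five PCR wells. Allowing for quality checks, that gives roughly fifteen tubes per pool, so quarterly pools would supply five tubes a month from twelve passing donors a year. I'll finish the first pool before orders open and let its actual yield and demand set the later dates.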